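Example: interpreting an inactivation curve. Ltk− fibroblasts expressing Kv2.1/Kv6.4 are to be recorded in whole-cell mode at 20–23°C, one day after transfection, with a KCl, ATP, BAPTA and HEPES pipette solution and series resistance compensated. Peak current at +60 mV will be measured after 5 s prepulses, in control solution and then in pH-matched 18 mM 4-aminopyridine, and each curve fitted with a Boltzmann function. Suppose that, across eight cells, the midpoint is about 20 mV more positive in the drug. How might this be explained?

The likeliest explanation is that 4-aminopyridine hinders closed-state inactivation of the heteromer. Kv6.4 allows these channels to inactivate at negative voltages without opening. If the drug stabilises a closed, non-inactivated state, stronger depolarisation is needed to inactivate half of them. Simply blocking a fixed fraction would shrink the current without moving the normalised curve.

Because the drug always comes second, drift during recording might contribute. However, such drift is usually a few millivolts and tends to be negative, making it a poor explanation for a 20 mV positive shift across eight cells. The shift therefore indicates altered gating, with more channels escaping inactivation at prepulse voltages near the control midpoint.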